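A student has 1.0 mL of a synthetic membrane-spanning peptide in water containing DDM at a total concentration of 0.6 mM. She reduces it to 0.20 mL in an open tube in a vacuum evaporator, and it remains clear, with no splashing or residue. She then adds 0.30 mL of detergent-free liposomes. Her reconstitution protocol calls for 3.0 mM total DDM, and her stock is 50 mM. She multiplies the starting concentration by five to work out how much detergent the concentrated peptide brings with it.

**Question 1. Is multiplying by five justified?**

Yes. That shortcut becomes unreliable when a sample is concentrated through an ultrafiltration membrane, because detergent can leave in the filtrate. The loss depends on the device and starting concentration, and it cannot be predicted by comparing micelle mass with the cutoff. Dilute DDM, for instance, passes almost freely through a 50 kDa polyethersulfone concentrator but builds up in a 30 kDa one or in a 50 kDa regenerated cellulose unit.

This student removed water by evaporation. There was no membrane and no filtrate, and DDM is not volatile. All the detergent is still in the tube, so she needs neither a device-specific factor nor a calibration spin.

**Question 2. How much DDM is present before and after she adds the liposomes?**

The fold concentration is 1.0/0.20 = 5, so the concentrated sample contains 5 × 0.6 = 3.0 mM DDM. Multiplying by 0.20 mL gives 0.60 µmol, the same amount she started with.

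The starting figure was a total concentration, so it already includes any detergent bound to the peptide. Adding a bound contribution would count that detergent twice.

The liposomes raise the volume to 0.50 mL without contributing DDM. The mixture is therefore at 0.60/0.50 = 1.2 mM.

**Question 3. How much stock should she add?**

She should use the ordinary mixing balance, which allows for the volume of the addition:

Stock volume = (target concentration × mixture volume − amount present)/(stock concentration − target concentration).

Substituting gives (3.0 × 0.50 − 0.60)/(50 − 3.0) = 0.019 mL, so she adds 19 µL.

As a check, 19 µL of stock supplies 0.95 µmol, making 1.55 µmol in 0.519 mL. That is 3.0 mM, and she can proceed with the reconstitution as planned.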